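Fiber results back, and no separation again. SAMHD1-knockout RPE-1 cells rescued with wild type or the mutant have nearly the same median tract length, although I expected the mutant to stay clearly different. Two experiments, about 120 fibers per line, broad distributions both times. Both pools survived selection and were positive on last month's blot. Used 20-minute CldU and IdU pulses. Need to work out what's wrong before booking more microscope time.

My best bet is that the pools no longer express what I think they do. Surviving selection and a month-old blot don't tell me how many cells are positive now, and two largely negative pools would both look like the knockout. I'll blot current cultures beside parental RPE-1 and check SAMHD1 per cell by flow or immunofluorescence. If it's patchy, I'll thaw early vials or rederive the pools. If it's far above endogenous, a partly active mutant could be rescuing, and I need a weaker promoter.

Next is whether the assay separates parental from knockout at all. Without that gap, the rescues can't be interpreted. Two plain 20-minute pulses mainly report fork speed, so if the mutant is meant to affect stalled-fork resection, I need a challenge. I'd start with both pulses followed by 4 mM hydroxyurea for two to four hours and compare IdU/CldU ratios, which also cancels some fork-to-fork variation.

Third, spreading and scoring noise could hide a modest shift, although broad distributions are normal. I can rescore the existing images blind, taking only isolated, continuous two-color tracts and keeping the experiments separate. If the medians move between repeats by as much as my expected effect, I need more consistent spreads and more repeats.

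If the mutant is meant to be hydrolase-dead, it also matters which one it is. Regulatory mutants such as the allosteric D137A can look inactive as purified protein yet partly deplete dNTPs when overexpressed. That may not hold in my pools, so if mine is that kind, I'll check its dNTPs against empty vector and wild type, and use a catalytic-site mutant such as D207N as the null.

So expression checks and rescoring come first, along with sequencing the transgene from each pool to exclude a mix-up. Then I'll label parental, empty-vector knockout and both rescues together at about 50% confluence, with prewarmed 25 µM CldU and 250 µM IdU, saving a same-day lysate. I'll image parental and knockout first, and only go on to the rescues if those separate, aiming for 200 fibers per line in each of three experiments.

If the controls won't separate, dNTP levels are my fallback for testing catalytic rescue. If they do, and both rescues look parental at matched expression, the mutant probably retains this function.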